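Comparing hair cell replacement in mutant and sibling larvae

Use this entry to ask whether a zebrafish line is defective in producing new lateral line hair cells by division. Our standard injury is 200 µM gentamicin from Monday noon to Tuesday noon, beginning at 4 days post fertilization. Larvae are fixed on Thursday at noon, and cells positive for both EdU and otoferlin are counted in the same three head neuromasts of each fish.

1. Add 500 µM EdU on Monday, together with the gentamicin. Precursors probably replicate their DNA during the exposure, so waiting until Tuesday can hide the entire increase in labeled hair cells.
2. Give undamaged siblings EdU over the same hours, because ordinary growth also labels cells.
3. Wash into plain medium for 48 hours so that labeled precursors can become hair cells.
4. Confirm that injury raises labeling in wild types before judging mutants. Support for this timing is limited, so test it with a dish labeled from Tuesday if in doubt.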